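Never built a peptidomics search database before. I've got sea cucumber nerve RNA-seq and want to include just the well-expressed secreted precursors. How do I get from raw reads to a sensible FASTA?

Assemble the reads, translate them, and filter for secretion and then expression.

1. Trim with fastp and assemble all samples together in Trinity, using Galaxy if you lack a server. With a good genome for your species, use HISAT2 and StringTie instead.
2. Quantify with Salmon against the whole assembly.
3. Run TransDecoder.LongOrfs with a minimum of 40 amino acids, since the default of 100 loses short precursors. Use that output directly, because the later prediction step can discard real ones.
4. Keep proteins with a SignalP 6 signal peptide and no further membrane helix in DeepTMHMM.
5. Start with a cutoff of 5 TPM, relaxing to 1 if known precursors drop out. A few hundred to a few thousand entries is reasonable.
6. Search the unfiltered assembly with tblastn using published Apostichopus japonicus and starfish precursors, and rescue good hits, since truncated transcripts can lack their signal peptide.
7. Remove exact duplicates, keep whole precursors with unique headers, and add common contaminants. Let the search engine generate decoys.

Search with no enzyme specificity at 1% peptide FDR, allowing C-terminal amidation, pyroglutamate and methionine oxidation. Keeping whole precursors preserves unexpected cleavage products. If many good spectra remain unmatched, search the full translated assembly, as they may be fragments of ordinary cellular proteins.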